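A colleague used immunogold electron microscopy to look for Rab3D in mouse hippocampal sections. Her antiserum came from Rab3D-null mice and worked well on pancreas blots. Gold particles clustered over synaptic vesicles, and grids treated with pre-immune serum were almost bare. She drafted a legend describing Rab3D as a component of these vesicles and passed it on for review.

The serum was tested in pancreas, where Rab3D is plentiful, but synaptic vesicles are rich in Rab3A. Knockout animals can make antibodies against paralogs they retain, so where Rab3D is scarce, even weak cross-reactivity could explain all the gold. She should blot hippocampus beside pancreas for every Rab3 protein, using purified standards, then label wild-type, Rab3D-null and Rab3A-null sections identically. Gold that persists without Rab3D is not Rab3D, and its loss without Rab3A identifies the source. Meanwhile, the legend should say only that the antiserum labels synaptic vesicles.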